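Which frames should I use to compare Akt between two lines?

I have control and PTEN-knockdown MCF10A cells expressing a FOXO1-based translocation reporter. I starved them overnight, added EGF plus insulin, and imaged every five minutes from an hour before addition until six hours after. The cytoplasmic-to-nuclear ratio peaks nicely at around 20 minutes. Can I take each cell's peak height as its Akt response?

Score the later plateau. Under these conditions the reporter becomes Akt-specific only after about an hour, so your peak probably includes export driven by other kinases. Take each cell's median ratio over 90-360 minutes and subtract its prestimulation median.

Validate that window in both lines by pretreating separate wells with vehicle, MK2206 or ipatasertib. Even with Akt fully blocked, expect a brief rise followed by a low trace, while vehicle cells stay elevated. Begin scoring only once the rise above baseline stays near zero with both drugs.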